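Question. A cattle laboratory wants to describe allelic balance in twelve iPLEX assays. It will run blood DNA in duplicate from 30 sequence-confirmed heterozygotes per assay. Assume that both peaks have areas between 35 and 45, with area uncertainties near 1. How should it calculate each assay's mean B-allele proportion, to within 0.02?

Model answer. A proportion built from two signals can mislead if one consists mostly of background, because a pure sample then resembles a mixture. This affects iPLEX homozygotes, whose absent allele often acquires a small area, probably from baseline noise. Work involving homozygotes or pools can thus benefit from subtracting area uncertainties, and pools need calibrating against all three genotype means.

Every sample here, however, has two strong, real peaks of similar size, and subtraction barely moves such samples. Even the most unequal pair changes only from 45/80 to 44/78, or less than 0.002. Nor will any result be extended toward the ends of the scale.

The laboratory should calculate B/(A + B) from raw areas, average the duplicates, and report the mean and standard deviation across animals, keeping the uncertainties for routine quality control.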